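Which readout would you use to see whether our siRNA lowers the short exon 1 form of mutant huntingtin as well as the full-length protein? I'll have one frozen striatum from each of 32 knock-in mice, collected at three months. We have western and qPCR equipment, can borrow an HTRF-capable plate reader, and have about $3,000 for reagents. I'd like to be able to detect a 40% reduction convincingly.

I'd use HTRF with 2B7/MW8, which selectively measures soluble exon 1 protein. Price the labeled antibodies first, as they will dominate your budget.

1. Powder each striatum frozen, reserving a third for RNA.
2. Titrate spare knock-in and wild-type lysate, confirming that a 60:40 mixture reads 40% lower after background subtraction.
3. Run triplicates, adding 4C9/MW8 if affordable, since aggregation also depletes soluble exon 1 by three months.
4. Measure full-length protein by western with D7F7.

Two groups of 16 give over 90% power if the between-mouse CV is 30% or less.

If HTRF proves too costly, use qPCR for early intron 1 (Htt1a) and a downstream exon junction, with no-RT controls. This can understate protein lowering because nuclear transcripts largely escape siRNA. For human exon 1 alleles, add a nitrocellulose western with 1B12, 11G2 or mEM48, as PVDF or 1C2 can miss the fragment. Detection and migration vary between labs, so first check wild-type and repeat-matched exon 1 controls.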